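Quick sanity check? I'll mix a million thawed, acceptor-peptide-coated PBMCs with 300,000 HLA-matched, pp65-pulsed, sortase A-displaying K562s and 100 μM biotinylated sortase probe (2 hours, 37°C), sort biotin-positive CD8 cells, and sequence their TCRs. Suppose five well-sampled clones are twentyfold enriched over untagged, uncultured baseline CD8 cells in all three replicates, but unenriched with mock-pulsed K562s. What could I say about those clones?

They're strong candidates for pp65-specific CD8 clones, since they were reproducibly labelled through contact with the K562s in a way that depended on the antigen.

Your baseline wasn't cultured, so could growth or death during coculture have shifted the frequencies? Two hours is far too short for expansion. Resting T cells need a day or more before their first division, and twentyfold takes over four doublings. Some thawed cells will die, but for that to explain the enrichment, roughly 95% of the other CD8 cells would have to vanish while these five clones survived, and only when pp65 was present. That isn't credible. The mock arm also shares the peptide coating, incubation and sort, which covers clones that are simply hardy or sticky, and good sampling across three replicates makes chance unlikely.

So I'd report them as pp65-reactive by contact labelling. If you want their exact epitopes, restricting alleles or functional avidity, express the paired TCRs and titrate the peptides.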